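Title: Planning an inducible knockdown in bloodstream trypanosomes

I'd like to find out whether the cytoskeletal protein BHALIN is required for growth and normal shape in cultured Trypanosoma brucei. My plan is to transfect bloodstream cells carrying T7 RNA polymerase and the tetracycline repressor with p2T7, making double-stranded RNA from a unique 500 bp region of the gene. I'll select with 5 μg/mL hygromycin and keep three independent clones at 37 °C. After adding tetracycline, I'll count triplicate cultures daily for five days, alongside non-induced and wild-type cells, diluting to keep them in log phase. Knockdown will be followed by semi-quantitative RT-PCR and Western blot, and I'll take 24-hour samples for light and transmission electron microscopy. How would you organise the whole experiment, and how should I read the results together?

Let's start with what this method relies on. We need working RNAi machinery, tolerance of long double-stranded RNA, and regulated T7 transcription. Some trypanosomatids lack RNAi, but T. brucei has it, has no interferon response, and is the organism p2T7 was built for.

Could we silence another gene? We would need a shared stretch of roughly 20 or more nearly identical bases, producing enough small RNAs to deplete something important. A unique 500 bp fragment makes that unlikely. Our three clones share the fragment, so they only control for clonal quirks, but a second, non-overlapping fragment would provide confirmation if wanted.

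We also rely on the protein disappearing, and cytoskeletal proteins can outlast their messages. However, bloodstream cells double roughly every seven hours, so dilution alone could leave about a tenth by 24 hours. That makes our sampling time sensible.

So we can go ahead as planned. We select and freeze the clones in tetracycline-free medium, then split each into induced and non-induced cultures, using about 1 μg/mL tetracycline and including treated wild-type cells. We keep densities below roughly a million per mL, replenish tetracycline on dilution, and plot cumulative growth. We collect RNA at 24 hours, using primers outside the RNAi fragment, and protein daily, using an anti-BHALIN antibody or a tagged allele. At 24 hours we fix for both kinds of microscopy, scoring shape, flagellar attachment, pocket size, and nuclei and kinetoplasts, and we sample earlier if cells are already dying. If RNA and protein fall, followed by abnormal shape and slowed growth in all induced clones while controls stay normal, we conclude that BHALIN is required for both. The earliest defects best indicate its function, and late regrowth with returning protein suggests escape. Normal growth despite strong depletion means only that the remaining amount suffices in culture.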